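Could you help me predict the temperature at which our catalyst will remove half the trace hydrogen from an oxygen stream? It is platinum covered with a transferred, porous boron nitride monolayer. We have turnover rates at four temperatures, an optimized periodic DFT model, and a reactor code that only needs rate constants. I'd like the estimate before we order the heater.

Most people would first freeze the boron nitride and compute one set of barriers. That probably exaggerates repulsion, and it assumes a lateral position you don't know. Sliding can move a barrier by roughly 0.7 eV, so your temperature could inherit a large hidden error.

Build two series from your optimized structure, relaxing adsorbates and upper platinum layers in both. In one, free the film completely. In the other, hold each film atom at its starting x and y while z relaxes. Run nudged elastic bands within each, including reactant entry and water escape through the pores. Never mix their energies.

Convert the free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), adding site area and pressure factors, and run your reactor code once per series. Scale each step's forward and reverse constants together to see what controls conversion. If hydrogen entry dominates, very different water formation barriers may hardly matter.

Quote both temperatures as a range. Absolute computed rates can be off by orders of magnitude, so check against your four measurements before ordering.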